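When bulking seed or testing zinc responses in hexaploid wheat lacking the vacuolar zinc transporter MTP1, one would expect ordinary compost to be a safe baseline. Instead, Cadenza knockouts lacking all three TaMTP1 homeologs set no seed in unsupplemented compost (40 mg/kg zinc). Their anthers and carpels hold about three times the normal zinc, and their pollen is starchless and does not germinate. Their stigmas develop poorly, and wild-type pollen gives no seed either. In sandy soil with 20 mg/kg zinc, knockouts reach normal height but still set no selfed seed. Wild-type pollen fertilizes a few florets there, but the grains fail to fill.

Losing all MTP1 function causes the sterility, and excess zinc does the damage. A possible but unproven explanation is that stem nodes stop holding zinc back from the ear, although storage could also fail within the flowers.

The following very low-zinc regime restores selfed seed set to wild-type levels and allows crosses in both directions. It also changes the substrate and other nutrients, so don't assume that lowering zinc alone in another medium will work, or that zinc must be this low.

1. Genotype early, wash the roots free of compost, and transplant into equal volumes of sand and perlite alongside wild-type siblings.
2. Prepare feed with 0.005 µM ZnSO₄, 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂, 0.1 µM Na₂MoO₄ and 2.5 mM MES at pH 5.8.
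3. Feed three times weekly until maturity.

Plants with even one functional allele stay fertile in compost, with or without added zinc, so grow them normally as backups. Selfing a plant with exactly one functional allele gives only about one triple knockout in thirty, rather than one in four.

The sterility recurs across generations in EMS-derived Cadenza knockouts. It isn't established for other cultivars, alleles or field conditions, but don't assume that compost is safe for other wheat MTP1 knockouts. Don't assume that the sterility extends to other species, as it is not a recognized trait of rice or Arabidopsis mtp1 mutants.

In a new wheat background, start with the low-zinc regime and keep a few knockouts and wild-type siblings in your usual compost. Stain pollen for starch with iodine just before anthesis, and count selfed seed.

Comparing compost with and without added zinc gives no knockout grain in either treatment. When you need grain from triple knockouts, use low-zinc sand and perlite as your baseline instead of unsupplemented compost.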